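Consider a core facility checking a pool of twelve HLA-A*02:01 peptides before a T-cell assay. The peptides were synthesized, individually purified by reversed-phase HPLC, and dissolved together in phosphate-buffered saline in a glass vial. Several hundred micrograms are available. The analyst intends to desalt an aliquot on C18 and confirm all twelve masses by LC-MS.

C18 is appropriate here. It falls short with HLA peptides immunopurified from lysates, where hydrophilic species can wash away while detergents and polymers carry over and suppress ionization. Such samples call for a hydrophilic interaction (HILIC) tip. These synthetic peptides, however, have never met a lysate, and their purification shows that they bind a reversed phase. Only salt needs removing.

Wet the tip with acetonitrile, equilibrate with 0.1% trifluoroacetic acid, and load the acidified aliquot. Wash with the same acid and elute with 60% acetonitrile. Without cellular DNA or iron-affinity enrichment, neither nuclease nor esterification is needed.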